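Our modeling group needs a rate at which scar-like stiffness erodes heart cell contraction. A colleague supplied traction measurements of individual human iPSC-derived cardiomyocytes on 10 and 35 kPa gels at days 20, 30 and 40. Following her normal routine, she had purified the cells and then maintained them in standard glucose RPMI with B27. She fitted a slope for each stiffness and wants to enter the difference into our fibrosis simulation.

Repeat the time course with cells kept in lactate before adopting that parameter. A return to glucose raises size and force at day 20, then brings weakening and earlier death, which stiff gels aggravate. Subtracting the soft-gel slope therefore does not cancel the medium's contribution.

Begin selection near day 12 using 4 mM sodium DL-lactate in glucose-free RPMI 1640 containing glutamine and B27 with insulin. Stay with this formulation through day 40, replacing it every 48 hours and omitting any glucose recovery. At replating, near day 17, give one day of 5 µM Y-27632 and 5% KnockOut Serum Replacement. Mark about three times as many soft-gel cells as the fit requires, and let a pilot set the larger stiff-gel surplus.

Revisit the cells at 1 Hz pacing, divide each force by that cell's day 20 value, and fit the geometric means. Show retention too, since the loss of weak cells can resemble improvement. Findings elsewhere are mixed, so include glucose-fed sister cultures at both stiffnesses. If the slope difference changes with medium, the simulation cannot assign it to stiffness alone.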